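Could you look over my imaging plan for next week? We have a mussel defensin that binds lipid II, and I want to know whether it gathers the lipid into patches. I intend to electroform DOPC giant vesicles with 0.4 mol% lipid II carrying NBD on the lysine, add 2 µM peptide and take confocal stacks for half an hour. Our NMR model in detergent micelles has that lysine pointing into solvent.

Change the probe first. If your defensin engages the pentapeptide, dye on the lysine can abolish the patches, and micelles can misrepresent which parts touch in a membrane. Click NBD-alkyne onto omega-azido lipid II, which places the dye at the far end of the tail and leaves the headgroup native. Image this at 0.4 mol% beside untreated vesicles. Evidence for such interference comes from one ligand, so run your lysine probe alongside. Then confirm assembly without dye, using atomic force microscopy on supported bilayers with and without 1 mol% native lipid II.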